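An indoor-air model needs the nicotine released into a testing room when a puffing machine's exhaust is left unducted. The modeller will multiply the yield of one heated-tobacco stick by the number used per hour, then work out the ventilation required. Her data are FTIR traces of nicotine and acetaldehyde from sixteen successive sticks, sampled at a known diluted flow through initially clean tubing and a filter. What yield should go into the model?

Take the yield from the opening sticks, before nicotine starts trailing acetaldehyde or declining. A mass balance shows why.

Let each stick emit a mass M. During stick n, the sampling path captures Aₙ and gives back Rₙ, so the analyser sees

Yₙ = M − (Aₙ − Rₙ).

A clean path holds little condensate to dissolve nicotine, so Y₁ should lie closest to M. Every stick adds deposit, which can increase capture. Slow release then shifts nicotine later, while volatile acetaldehyde passes almost unhindered. Their separation therefore signals retention. A plateau requires only that Aₙ − Rₙ be constant, and a constant loss would understate both the source and the ventilation needed.

For each accepted stick, typically the first three or four, compute Y = Q × ∫(C − background) dt through the tail. Here Q is total diluted flow and C is diluted mass concentration, at matching temperature and pressure. Enter their mean.

Condensate is the likely explanation, though unproven, so test whether cleaning reverses the drift. Cigarettes cannot settle this, since they may never develop the lag.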